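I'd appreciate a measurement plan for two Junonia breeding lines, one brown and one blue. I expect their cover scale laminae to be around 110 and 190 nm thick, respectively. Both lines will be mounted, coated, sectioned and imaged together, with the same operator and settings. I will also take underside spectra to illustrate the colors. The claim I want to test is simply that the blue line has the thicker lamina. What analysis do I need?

A direct comparison of the sections will answer this. Trouble arises when people convert between thickness and exact wavelength. In Junonia cover scales, underside spectra can be roughly 60 nm redder than sections predict, and fitted thickness can be about 20 nm higher than sectioned thickness. Labs differ in what they find, so check spectra against sections locally if you ever need that conversion. Here you are ranking two identically measured groups with an expected gap of about 80 nm. Any bias they share cannot reverse that order.

1. Choose several butterflies from each line, and take cover scales from the same evenly colored wing region in each.
2. Code the samples so that the operator does not know their line, and mix the imaging order. Keep the preparation and settings identical, as you planned.
3. At each measurement site, tilt the stage until the lamina's visible face switches from upper to lower. This is a practical way to get an edge-on view, although it has not been shown to beat other ways.
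4. Make at least twelve thickness measurements across at least three scales per patch.
5. Average within each scale and then within each butterfly. Treat butterflies as the replicates, because readings from one animal are not independent.
6. Plot the butterfly means, and give the difference between lines with a confidence interval, using Welch's method, for example.
7. Describe the values as thickness measured in section, and state the coating and imaging conditions. Show the spectra as measured, as illustrations of the two colors.

You do not need to fit those spectra or calibrate a model to support this claim. Use the raw section measurements, and if the blue line is clearly higher, report that it has the thicker lamina.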